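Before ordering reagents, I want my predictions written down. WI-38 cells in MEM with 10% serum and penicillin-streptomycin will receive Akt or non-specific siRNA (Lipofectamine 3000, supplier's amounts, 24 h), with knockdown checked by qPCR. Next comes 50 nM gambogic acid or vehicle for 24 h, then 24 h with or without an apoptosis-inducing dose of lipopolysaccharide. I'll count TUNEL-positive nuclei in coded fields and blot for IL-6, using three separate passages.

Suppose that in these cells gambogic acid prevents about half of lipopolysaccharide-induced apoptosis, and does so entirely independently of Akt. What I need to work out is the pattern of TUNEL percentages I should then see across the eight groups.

Let's draw two rows, non-specific and Akt siRNA, and four columns: vehicle, gambogic acid, lipopolysaccharide (LPS), and both. In each row we have a background level of death plus an increment caused by LPS. On your assumption, gambogic acid halves that increment whichever row we are in.

We should first ask whether the rows start level. Akt supports survival, so knocking it down may raise the background and sensitise cells to LPS, even though the drug doesn't act through it. To hide protection, this would have to make the insult overwhelming, or detach so many dying cells that TUNEL stops tracking death. With partial knockdown in fibroblasts kept in 10% serum, a modest rise is likelier. A submaximal LPS dose and a record of nuclei per field will cover us.

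Could gambogic acid itself kill the cells? It is pro-apoptotic at higher concentrations, but 50 nM is low, and we have assumed net protection. Any extra toxicity after knockdown would show in the drug-only group.

Now we can fill in illustrative numbers. With non-specific siRNA, we might have 3% for vehicle, 3% for drug, 27% for LPS and 15% for both. With Akt siRNA, we might have 7%, 7%, 39% and 23%. Comparing only 23% with 15% would suggest that knockdown had partly reversed protection, yet the increments fall from 24 to 12 and from 32 to 16, a halving each time.

So we should predict low values in the four groups without LPS, the highest value in each row with LPS alone, and combined treatment about halfway between that peak and its own background. The Akt row may sit higher, but fractional protection should stay near 50%. To read that as Akt independence, add an Akt antibody to your order, since qPCR won't show that the protein was depleted during treatment.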